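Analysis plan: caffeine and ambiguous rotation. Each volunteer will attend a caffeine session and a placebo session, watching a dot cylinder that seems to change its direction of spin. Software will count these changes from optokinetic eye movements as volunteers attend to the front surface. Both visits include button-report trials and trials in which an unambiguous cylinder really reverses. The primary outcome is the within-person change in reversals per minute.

Simple subtraction will probably understate this change, because even detectors that correlate well with reports can overcount at low rates and undercount at high ones.

For each condition, we will regress detected rates on reported rates, verifying against real reversals. The slope h estimates the fraction caught, and the intercept f estimates false alarms per minute. Shared coefficients give a corrected change of (caffeine rate − placebo rate)/h. Differing coefficients require (rate − f)/h for each condition. Both raw and corrected changes will appear. Since support for this model is limited, reserved trials will test the correction.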